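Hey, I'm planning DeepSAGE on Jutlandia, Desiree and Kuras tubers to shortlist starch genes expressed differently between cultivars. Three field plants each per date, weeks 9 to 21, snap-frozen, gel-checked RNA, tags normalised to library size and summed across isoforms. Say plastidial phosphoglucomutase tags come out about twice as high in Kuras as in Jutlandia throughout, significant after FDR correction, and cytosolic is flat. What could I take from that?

Tag counts measure mRNA, and twice the transcript need not give twice the active phosphoglucomutase, because translation, turnover and regulation all intervene. That would matter if you were claiming that Kuras has more enzyme activity or starch flux. Your aim is to shortlist differently expressed genes, though, and transcript abundance is the right measurement for that. The gene would still qualify even if enzyme activity turned out to be equal.

The pattern itself would be convincing. You have replicate plants, normalised libraries and significance after FDR correction. A difference that persists from week 9 to week 21 is hard to explain by one odd sampling day or a small offset in tuber development. The flat cytosolic transcript also argues against a general scaling difference between libraries.

It makes biological sense as a candidate, too. The plastidial enzyme converts imported glucose 6-phosphate into glucose 1-phosphate in the amyloplast, supplying ADP-glucose production for starch synthesis. The cytosolic enzyme is encoded separately and serves sucrose metabolism and glycolysis, so there is no reason the two must move together.

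You could conclude that, under your field conditions, Kuras tubers have about twice the relative abundance of plastidial phosphoglucomutase transcript as Jutlandia throughout the sampled period, with no detectable difference for the cytosolic form. Put the plastidial gene on your shortlist.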